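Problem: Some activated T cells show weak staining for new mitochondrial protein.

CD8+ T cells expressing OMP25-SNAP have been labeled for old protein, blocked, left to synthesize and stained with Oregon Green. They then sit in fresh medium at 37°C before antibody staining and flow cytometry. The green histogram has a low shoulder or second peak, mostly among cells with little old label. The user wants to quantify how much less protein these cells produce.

The telling detail is the warm interval between staining and acquisition. Nearly all activated CD8+ T cells label at first, but mitophagy carries the label into lysosomes, where protein is degraded and acid can quench the dye. Signal falls within 30 to 60 minutes, and a separate dim population forms by about two hours. Cells low in old label fade fastest, so equal timing still understates their synthesis.

Repeat the assay with the first reading taken before any warm rest.

1. After the old label, block and synthesis period, apply 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C. Include tag-negative and freshly blocked controls.
2. Promptly give two or three cold washes, with five-minute spins at 4°C.
3. Keep one aliquot on ice and read it immediately. Any essential antibody staining must be short and cold.
4. Confirm that it clearly exceeds both controls. Otherwise, add washes or lower the dye concentration. If a warm rest is unavoidable, use the shortest that works and verify similar retention across subsets.
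5. Directly after labeling, return other aliquots to 37°C with 20 nM bafilomycin A or vehicle. Read at 30, 60 and 120 minutes. Include two hours of 1 µM CCCP as a positive control for loss.
6. Gate on division number and old-label intensity. Calculate S(t) as the subset median minus the time-matched tag-negative median. Report S(0) as estimated synthesis and S(t)/S(0) as retention.

A dim peak that develops only on warming, and shrinks with bafilomycin or autophagy deletion, indicates clearance. Bafilomycin may protect only partly, and S(0) still reflects earlier turnover.

This behavior is known from one reporter in recently activated mouse CD8+ T cells, and the assay cannot distinguish quenching from destruction. The cold handling and background corrections are reasoned precautions. In other systems, run the time course first and keep the ordinary washout if specific signal holds steady.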